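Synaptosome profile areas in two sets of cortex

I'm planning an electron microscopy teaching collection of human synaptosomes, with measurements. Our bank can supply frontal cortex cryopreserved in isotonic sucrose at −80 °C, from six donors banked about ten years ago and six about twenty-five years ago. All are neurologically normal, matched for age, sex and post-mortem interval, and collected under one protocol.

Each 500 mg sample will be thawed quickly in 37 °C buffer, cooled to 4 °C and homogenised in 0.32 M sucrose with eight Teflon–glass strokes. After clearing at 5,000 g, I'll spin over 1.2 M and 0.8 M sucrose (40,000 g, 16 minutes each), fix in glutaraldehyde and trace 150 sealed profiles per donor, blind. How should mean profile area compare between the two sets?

With donors and collection matched, the main remaining difference is fifteen extra years in the freezer. Ice recrystallisation or lipid oxidation could weaken membranes, so that older terminals swell or large ones preferentially rupture. However, most freezing injury occurs during cooling and thawing, which both sets undergo once. At −80 °C, the concentrated sucrose around the ice is glassy and deterioration is very slow. A substantial shift would probably require warming episodes, which the freezer records should reveal.

Your preparation also selects what you measure. The 5,000 g spin loses some larger particles, the sucrose steps select by density, and you trace only sealed profiles. Sections also usually miss the widest part of a terminal. These biases affect absolute area, but they should cancel between sets unless storage markedly changes fragility or density. Mild deterioration would more likely reduce yield than alter the size of the survivors.

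I would expect essentially the same mean profile area in both sets, very roughly a few tenths of a square micrometre, with donor variation exceeding any storage effect. Both should suit the collection. Describe the measurements as section areas of recovered, sealed synaptosomes, since similar areas would not by themselves prove equal preservation of the whole tissue.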